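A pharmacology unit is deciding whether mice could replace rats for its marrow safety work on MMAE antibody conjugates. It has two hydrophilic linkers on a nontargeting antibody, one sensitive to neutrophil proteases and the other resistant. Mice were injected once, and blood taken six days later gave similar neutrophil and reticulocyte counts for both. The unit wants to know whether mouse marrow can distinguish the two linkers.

A blood count after an MMAE conjugate appears to reflect two injuries that develop at different speeds. Nonspecific uptake, which rises with hydrophobicity, acts within days. Injury related to linker cleavage builds with repeated dosing.

As rough bookkeeping, write the loss at time t as L(t) = H(t) + C(t), where H is the hydrophobicity contribution and C is the cleavage contribution. Subtracting the resistant conjugate from the sensitive one gives ΔL = ΔH + ΔC. Matching makes ΔH nearly zero. On day 7, however, ΔC may also be tiny, so similar counts are expected whether or not cleavage matters. The experiment must give C time to grow, which leads to these steps.

1. Match antibody, loading, antibody exposure and hydrophobicity, ideally using linker stereoisomers. Check nonspecific binding by holding fluorescent conjugates in plasma for 96 hours at 37 °C and measuring high-molecular-weight species by size-exclusion chromatography.
2. Inject vehicle or conjugate intravenously on days 1, 8, 15 and 22, using five or six animals per group. Completing all four doses matters most. The rat dose is 10 mg/kg at about four drugs per antibody, so confirm that it suits mice.
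3. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 29. Make the late ΔL the primary result.
4. On day 29, grade myeloid and erythroid cellularity in sternum and femur. Measure free MMAE if possible, since cleavage can raise it despite equal antibody exposure.

Early agreement followed by late separation, backed by histology, supports a cleavage contribution. A large early gap calls for rechecking binding and clearance. Severe depletion with both conjugates calls for a lower dose.

The two-part model is provisional and rests on limited rat evidence. Mouse plasma carboxylesterase also cuts some peptide linkers, so check plasma stability first. Even a clear separation will not identify the responsible enzyme or where it acts.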